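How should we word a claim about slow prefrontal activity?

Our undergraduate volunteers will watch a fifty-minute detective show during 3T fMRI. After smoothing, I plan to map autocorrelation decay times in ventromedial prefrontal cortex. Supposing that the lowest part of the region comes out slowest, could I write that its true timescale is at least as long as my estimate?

Best answer: "At least" could pass off an inflated value as a minimum. In such scans, voxels with poorer temporal signal-to-noise ratio (tSNR) tend to show longer decay. Whether that reflects artifact or slower tissue remains open.

Results vary by lab, so plot decay against tSNR (mean before denoising over temporal standard deviation) for each volunteer. If the slopes are consistently negative, regress out tSNR and report both maps, since adjustment isn't proven more accurate. Drop "at least", and call that patch slowest only if both maps agree.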